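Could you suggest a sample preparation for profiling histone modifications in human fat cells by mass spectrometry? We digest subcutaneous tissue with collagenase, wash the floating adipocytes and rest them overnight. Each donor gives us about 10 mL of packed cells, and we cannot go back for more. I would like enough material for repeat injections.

Put the whole cells straight into acid and remove the oil afterwards. Isolating nuclei first can cost half to two thirds of your yield. It also buys little purity, since these cells are nearly all fat and most nonbasic proteins precipitate in acid.

1. Drain the medium, add 0.33 M sulfuric acid and homogenize immediately with five Dounce strokes. The best volume is unsettled, so start with one packed-cell volume.
2. Spin at 250 × g for 10 minutes and discard the oil.
3. Resuspend the pellet in the aqueous layer, because both may hold histones. Rotate in a clean tube for 2 hours at 4°C.
4. Spin at 100,000 × g for 60 minutes at 4°C, then precipitate the supernatant with 25% trichloroacetic acid.

Plan on roughly 100 µg of protein, about two thirds of it histone by Coomassie staining, although comigrating proteins can inflate that estimate. The evidence is limited, so confirm recovery by blotting equal cell equivalents of whole cells and extract for H3 and H2B.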